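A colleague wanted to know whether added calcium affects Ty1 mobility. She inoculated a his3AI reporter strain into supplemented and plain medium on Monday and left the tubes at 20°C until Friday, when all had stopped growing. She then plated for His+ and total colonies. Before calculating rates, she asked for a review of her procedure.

Repeat the experiment with a mid-exponential harvest. Early stationary phase can depress apparent rates by a factor of about six, and unequal declines can hide a treatment effect even when every tube is saturated. Seed independent cultures at 5,000 cells/mL, and give each about eleven doublings at 20°C, checking that growth has not slowed in either medium. Spread them on selective and rich plates at once, then compare dilution-corrected His+ fractions. Reviving Friday's tubes will not rescue the comparison, because further doublings reduce the proportion of His+ cells.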